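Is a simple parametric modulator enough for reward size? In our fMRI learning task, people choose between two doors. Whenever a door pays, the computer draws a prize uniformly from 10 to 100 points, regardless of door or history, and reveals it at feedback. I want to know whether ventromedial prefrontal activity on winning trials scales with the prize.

Yes, it is. Confidence becomes a rival explanation when you test chosen value at decision time, because the two rise together during learning. You would then collect ratings and fit both. Your prize is drawn independently and revealed afterwards, so confidence in the choice cannot systematically vary with it.

Model the cue, response, winning feedback and nonwinning feedback as separate events. Modulate winning feedback by the mean-centred prize, and test that coefficient against zero across participants in an independent mask. A positive effect shows that the response scales with prize size.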